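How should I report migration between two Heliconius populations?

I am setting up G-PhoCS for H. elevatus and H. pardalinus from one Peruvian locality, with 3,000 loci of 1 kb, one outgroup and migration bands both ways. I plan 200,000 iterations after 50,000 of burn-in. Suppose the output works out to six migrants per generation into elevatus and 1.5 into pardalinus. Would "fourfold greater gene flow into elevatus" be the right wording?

One run would not justify that sentence. With these species and that chain length, reanalysing the same data gives conflicting amounts and directions once Nm passes about 1. It also happens in simulated data free of selection and genotyping errors, so clean data offer no protection.

Launch two more runs, altering only the seed. Within each, calculate Nm into elevatus as M(pardalinus to elevatus) × θ(elevatus) / 4, then do the reverse with θ(pardalinus). Put the three pairs side by side and see whether their sizes and ordering hold.

If they do, you still need simulations that mimic your data and settings. Migration simulated in one direction should come back in that direction, and balanced migration should come back balanced.

Even if those checks fail, you can conclude that exchange is extensive, with f4 tests or ancestry tracts as support. Unless both replicates and simulations back the asymmetry, use this wording: "Gene flow was high (Nm > 1), but its precise magnitude and direction were not resolved."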